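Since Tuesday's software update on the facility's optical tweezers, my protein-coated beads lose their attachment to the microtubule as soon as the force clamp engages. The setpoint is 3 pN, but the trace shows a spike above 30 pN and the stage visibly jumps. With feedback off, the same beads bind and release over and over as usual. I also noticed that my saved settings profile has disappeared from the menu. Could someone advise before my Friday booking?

The update has probably wiped your profile, leaving the clamp with default feedback settings that yank the bead off. Ask the facility manager to restore it from backup, then check these before Friday:

- Excessive gain causes overshoot or ringing. Cut the gains tenfold and raise them gradually.
- A reversed feedback sign or wrong axis makes the stage run away, so correct these if force never approaches the setpoint.
- A lost calibration or force offset gives the wrong target. Recalibrate and zero on a free bead.

Test on a bead stuck to the coverslip, with stage travel limited. If the stage jumps even at zero gain, it is probably moving to a stored position, so ask the vendor for a fix or rollback. Once it works, export your settings.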